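When repeated simulations of a ring-shaped peptide settle on one shape, it is easy to declare the search complete. Yet all may be stuck behind the same energy barrier, and another protocol can find a different shape. Repeats reveal only the uncertainty in what was allowed to differ between them.

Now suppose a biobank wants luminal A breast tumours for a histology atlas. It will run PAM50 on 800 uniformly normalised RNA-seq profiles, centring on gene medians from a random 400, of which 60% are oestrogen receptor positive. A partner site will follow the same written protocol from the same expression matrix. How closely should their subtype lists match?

Each site makes a random choice once and builds everything on it. Results can be perfectly steady under that choice and still move when it is remade. The subset corresponds to the simulation protocol, so each site could confirm its own list and yet pull different blocks for the atlas.

Expect about one call in twenty to differ. No barrier is involved here: many tumours correlate almost equally with two centroids, and even large, receptor-matched references vary enough to tip them.

Both sites should therefore treat their calls as preliminary. For each gene, find the mean within each subtype over all 800 tumours, and average those means with equal weights. Recentre the original log2 values on that and classify again. Disagreement should fall to about one in a hundred, which you should confirm from ten fresh subsets before pulling blocks.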